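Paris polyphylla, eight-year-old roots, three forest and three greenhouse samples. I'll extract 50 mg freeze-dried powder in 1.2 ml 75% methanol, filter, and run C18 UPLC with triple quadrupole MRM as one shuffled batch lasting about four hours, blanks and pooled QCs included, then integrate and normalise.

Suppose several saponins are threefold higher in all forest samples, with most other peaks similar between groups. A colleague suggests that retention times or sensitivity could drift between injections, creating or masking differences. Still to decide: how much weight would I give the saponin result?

Your colleague's concern is best judged by setting the likely drift beside the effect. Over four hours, an equilibrated triple quadrupole typically changes in response by roughly 5 to 20%, whereas you need a factor of three. Because the order is shuffled, that change would also have to happen to favour all three forest injections, and affect these saponins while sparing most other peaks. Your pooled QCs would show a swing that large plainly. Drift could blur a difference of 20%, but it is a very poor explanation for this one.

Retention times on a stable C18 column usually move by a few seconds over such a run, against MRM windows of roughly 30 to 60 seconds or more. To create a threefold difference, a peak would have to be largely clipped or mistaken for a neighbouring isomer, consistently in one group. You would see either while checking the integrations.

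Saturation is also unlikely to change the reading. You have 24 ml of solvent per gram, so a saponin at 1% of dry weight gives about 0.4 mg/ml. That is reasonable for extraction in 75% methanol, although abundant saponins could exceed the linear range of the electrospray. This would tend to shrink a real difference, and a diluted QC will tell you whether the exact ratio is understated.

I would give the result substantial weight. With those peaks steady in the QCs, say within about 20% CV, report the saponins as roughly threefold higher in your forest roots than in your greenhouse roots, with no rerun needed for drift. It is a relative abundance result for the material you sampled, and it leaves open which feature of the forest setting is responsible.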